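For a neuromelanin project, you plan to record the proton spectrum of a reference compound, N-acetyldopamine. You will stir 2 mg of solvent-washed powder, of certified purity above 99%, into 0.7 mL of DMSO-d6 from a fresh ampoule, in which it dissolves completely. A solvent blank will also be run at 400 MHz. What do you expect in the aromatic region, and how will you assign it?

Model answer: Water might seem likely to swamp so small a sample, but fresh ampoule solvent is dry enough for milligrams of a small molecule.

Assigning everything absent from a blank does assume that all the material belongs to one substance. That assumption fails when cellular RNA purifies alongside virus shells and is taken for their cargo. It also fails for washed neuromelanin, where only about 5% dissolves and loose traces, including one at 7.2 ppm, pass for pigment until re-extraction and diffusion expose them.

Such an error requires companions that form an appreciable share of what is measured. This powder is pure and dissolves entirely, so no residue holds back the main compound while impurities become enriched in solution. I expect signals totalling three aromatic protons, and would assign them to N-acetyldopamine from the single spectrum.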